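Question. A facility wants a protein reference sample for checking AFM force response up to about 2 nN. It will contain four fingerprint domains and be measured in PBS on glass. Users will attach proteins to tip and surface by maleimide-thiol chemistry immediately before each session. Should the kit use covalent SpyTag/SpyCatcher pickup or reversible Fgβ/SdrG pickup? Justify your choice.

Model answer. Identical attachment chemistry does not guarantee identical attachment strength when one design reloads its links and the other consumes them. If a link is hardened by previous loads, the design that preserves it can reach further.

In this kit, that concerns the maleimide adducts, especially those on the tip. A covalent version would probably leave the top of the range unchecked, and users might blame low readings on their instruments.

Choose Fgβ/SdrG. Replacing it with covalent pickup can reduce the maximum detachment force, most likely because repeated pulls convert the adducts by hydrolysis to a stronger, ring-opened form. A tether broken on its first extension largely misses that conversion. The instructions should specify repeated pulls with one tip, acceptance of fingerprinted single tethers only, and comparison of medians and upper percentiles at a stated loading rate.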